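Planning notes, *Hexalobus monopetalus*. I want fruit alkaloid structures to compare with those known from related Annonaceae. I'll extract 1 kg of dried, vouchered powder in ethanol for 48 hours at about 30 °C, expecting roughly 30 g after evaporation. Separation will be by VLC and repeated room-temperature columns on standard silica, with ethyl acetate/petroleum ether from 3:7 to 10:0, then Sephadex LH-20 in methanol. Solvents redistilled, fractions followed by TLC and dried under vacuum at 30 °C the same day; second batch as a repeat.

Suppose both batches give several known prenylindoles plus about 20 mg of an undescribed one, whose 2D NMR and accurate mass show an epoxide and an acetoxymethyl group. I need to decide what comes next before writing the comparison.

NMR and accurate mass respond to the molecule in the final sample, whatever its origin. They can establish the epoxide and acetoxymethyl group, but an acetate made on a column would look identical to one made by the fruit. A second batch processed in the same way would also reproduce either.

The plausible alternative is therefore that the fruit contains only the primary alcohol, which acquires its acetyl group from ethyl acetate. That transesterification is possible, but useful conversion generally needs acid or base catalysis, heat or prolonged contact. Here the solvent is redistilled, the silica is only mildly acidic, the columns run at room temperature and fractions are dried the same day. Acid strong enough to promote substantial exchange would also tend to open the epoxide and degrade the indole. The extraction itself, in ethanol, would favour loss of an acetate over its formation.

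If the natural acetate were absent, obtaining 20 mg at a roughly estimated conversion of one percent or less would require about 2 g or more of the alcohol. That would be a conspicuous constituent of a 30 g extract, and the acetate should keep reappearing when alcohol fractions were rechromatographed. Nothing described suggests this. Formation of the epoxide by air is similarly unpersuasive, since autoxidation of prenyl groups tends to give mixtures including hydroperoxides and allylic alcohols, and the handling is mild. Both epoxidation and O-acetylation are ordinary plant chemistry.

The compound can reasonably be treated as a new natural prenylindole and included in the comparison. The next step is to finish its characterization, confirming the ester attachment by HMBC, assigning relative configuration where possible and recording optical rotation, with ECD if absolute configuration is to be claimed. LC-MS of crude extract that has never met ethyl acetate would be inexpensive supporting evidence, but the writing need not wait for it.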